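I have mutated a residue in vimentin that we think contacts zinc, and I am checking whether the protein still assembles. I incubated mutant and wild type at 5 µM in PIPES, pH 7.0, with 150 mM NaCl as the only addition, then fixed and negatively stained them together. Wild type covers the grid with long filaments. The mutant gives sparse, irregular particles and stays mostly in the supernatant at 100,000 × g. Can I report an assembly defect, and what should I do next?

Yes, you can. Sparse grids are misleading when zinc drives vimentin into large bundles, which have to be viewed where they form on a slide. Your reactions were started with NaCl alone, and negative staining shows those filaments well, as your wild type confirms. The mutant's failure to pellet agrees with the images.

Continue with electron microscopy. Repeat with an independent preparation, match the protein concentrations and incubation times, and photograph randomly chosen squares. Present the images beside the sedimentation gel, and describe the result as impaired assembly in NaCl.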